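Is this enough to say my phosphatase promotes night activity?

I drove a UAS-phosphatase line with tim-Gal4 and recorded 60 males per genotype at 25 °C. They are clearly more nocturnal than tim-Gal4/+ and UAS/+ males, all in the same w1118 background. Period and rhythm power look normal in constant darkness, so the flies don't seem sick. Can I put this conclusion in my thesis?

Best answer: Not yet. Even unrelated proteins driven by tim-Gal4 can change the day/night balance while leaving period and power intact. Your controls make no driven protein, so they would miss this at any sample size.

Rerun with tim-Gal4 driving lacZ and luciferase too, matching background and copy number and including every parental control. Compute (day − night)/(day + night) from each fly's mean activity, then use ANOVA with Tukey's test. Claim specificity only if the phosphatase differs consistently from both proteins and its parental controls. Meanwhile, write "shift observed, specificity unresolved."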